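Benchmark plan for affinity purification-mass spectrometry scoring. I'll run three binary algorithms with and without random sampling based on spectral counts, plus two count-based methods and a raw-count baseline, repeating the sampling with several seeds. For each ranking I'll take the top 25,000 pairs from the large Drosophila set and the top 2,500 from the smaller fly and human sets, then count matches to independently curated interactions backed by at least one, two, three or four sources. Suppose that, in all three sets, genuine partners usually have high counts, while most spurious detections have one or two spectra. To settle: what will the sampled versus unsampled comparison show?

The sampled versions should recover more curated interactions than their unsampled counterparts in all three data sets, although the size of the gain will vary by algorithm.

An unsampled binary method treats one stray spectrum as equal to fifty, so spurious detections can create convincing co-occurrences. Sampling retains high-count proteins in nearly every draw while often dropping those with one or two spectra. A pair of weak detections is penalised twice, because both must survive in the same purification. Since low counts here mostly mark spurious detections, false pairs will move down and genuine partners will take their places. A few real, low-abundance partners will be demoted too, but they are the minority.

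Could the arbitrary cutoffs of 25,000 and 2,500 create this advantage? Each algorithm is compared with its own sampled version at the same list length and against the same reference, so neither gets more chances to match. The cutoff would hide the gain if it admitted nearly every pair, or only pairs that both versions already rank highly, and nothing here suggests either extreme. It can affect the margin, but gives no reason to expect a reversal.

The advantage should generally persist from one to four supporting sources, with fewer matches and noisier differences at the strictest level. The repeated seeds will show how much sampling alone moves the totals. I will keep the cutoffs and run the comparison as planned.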